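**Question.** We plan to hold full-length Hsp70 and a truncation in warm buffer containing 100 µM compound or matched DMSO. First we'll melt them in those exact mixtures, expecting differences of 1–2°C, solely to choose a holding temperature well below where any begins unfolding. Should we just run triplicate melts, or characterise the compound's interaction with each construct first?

**Best answer.** Compound versus vehicle bundles specific and generic effects together, which causes trouble when you attribute the total to one of them. In malaria parasites, an activating domain can seem to work when its DNA-binding carrier is somehow driving the reporter unaided.

Likewise, a small Hsp70 shift lost on truncation can suggest a pocket, although detergent can give the same pattern. Labs' findings vary, including in direction, so anyone assigning a site should check equal-concentration detergent on each construct and confirm saturation independently.

You, however, are only choosing a temperature. Your shift may well be nonspecific, but the protein unfolds where it unfolds in that mixture, whatever the reason. Just run the triplicates, find the earliest onset of unfolding among the four mixtures, and set your incubator comfortably below it.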